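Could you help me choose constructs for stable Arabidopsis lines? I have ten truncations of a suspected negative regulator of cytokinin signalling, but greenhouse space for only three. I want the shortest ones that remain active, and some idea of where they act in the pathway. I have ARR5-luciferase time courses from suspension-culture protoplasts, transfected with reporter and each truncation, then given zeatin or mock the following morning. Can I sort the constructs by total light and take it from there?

I would repeat the assay before committing plants to that ranking. Resting overnight raises basal luciferase and masks most of the induction, while ARR5 without an added B-type regulator responds weakly anyway. You could be ranking background and noise. The essential changes are to read from hour six and to co-express ARR2, which enlarges the hormone-specific signal roughly seven- to thirtyfold.

1. Run a pilot with starts between six and eight hours and 0.5–2 µg ARR2 plasmid. Choose the largest zeatin-minus-mock signal relative to replicate scatter, since the standard timing comes from one dark-grown culture.

2. Transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 or your optimised amount, and 1–2 µg truncation. Equalise total DNA, prepare four to six replicates and work at about 25 °C.

3. Include reporter alone, ARR2 without candidate, each truncation without ARR2, and the full-length protein with ARR2. Add ARR2 plus ARR22 as an inhibited control, and ARR2 plus non-phosphorylatable ARR22 as its inactive partner.

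4. At hour six, divide each transfection between two wells, add D-luciferin to 200 µM and read every five minutes. Add 1 µM trans-zeatin or mock at hour seven, and continue until hour seventeen. Shift these times if your pilot favours a later start.

5. Record the pretreatment area under the curve (AUC) as basal activity. From later readings, calculate S = AUC(zeatin) − AUC(mock). Rank by 1 − S(ARR2 plus truncation)/S(ARR2), because total light compresses the differences.

6. Confirm expression so that you do not mistake an unstable fragment for an inactive one. Normalise to co-transfected GFP if transfection varies.

7. Retest active fragments against constitutively active ARR2 D80E, which should escape inhibitors of the upstream phosphorelay.

The evidence for this assay mainly concerns strong inhibition, and excess ARR2 might conceal partial activity. Titrate ARR22 to confirm that you can resolve intermediate effects, then take forward the three shortest fragments that inhibit reproducibly.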